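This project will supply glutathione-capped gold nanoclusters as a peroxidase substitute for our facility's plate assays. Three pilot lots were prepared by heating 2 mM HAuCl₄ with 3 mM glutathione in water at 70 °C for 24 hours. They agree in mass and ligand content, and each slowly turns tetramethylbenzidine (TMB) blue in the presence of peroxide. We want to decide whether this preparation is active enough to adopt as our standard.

Conventional acceptance would rest on agreement among lots in mass, ligand content and rate. However, all three grew at the mixture's natural pH of about 2, so they can agree while being uniformly weak. Clusters formed at pH 10 should react around thirty times faster despite similar composition.

Synthesis pH will therefore be the primary factor. We will prepare independent pairs of lots, leaving one unadjusted and giving the other seven equivalents of NaOH per gold, with pH 10 verified before heating. Heating and purification will be identical.

Every lot will be assayed at matched gold concentration in TMB with 1 M peroxide near pH 3, since a neutral readout suppresses activity. The endpoint will be the initial linear slope at 652 nm minus the cluster-free blank slope. Samples that curve early will be diluted and rerun.

We will report each pair's rate ratio and adopt the faster preparation. A small ratio will prompt a pH check and a NaOH dose series. Support for pH 10 is narrow, and it may not be the optimum.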